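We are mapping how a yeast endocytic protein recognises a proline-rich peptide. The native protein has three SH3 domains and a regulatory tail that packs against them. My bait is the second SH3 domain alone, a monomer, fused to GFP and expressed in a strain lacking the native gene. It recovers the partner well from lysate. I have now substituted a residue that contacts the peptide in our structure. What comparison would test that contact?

Compare mutant and wild-type directly, normalising recovered partner to captured bait across at least three experiments with a GFP-only control. Expect reduced binding. Provided the mutant remains folded, that loss supports the contact in your structure.

A damaging mutation can increase recovery when it loosens a closed protein and frees other binding domains. Your bait is one isolated domain, however, with neither the regulatory tail nor its sister domains present. There are no hidden sites to release, so you can take the result at face value.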